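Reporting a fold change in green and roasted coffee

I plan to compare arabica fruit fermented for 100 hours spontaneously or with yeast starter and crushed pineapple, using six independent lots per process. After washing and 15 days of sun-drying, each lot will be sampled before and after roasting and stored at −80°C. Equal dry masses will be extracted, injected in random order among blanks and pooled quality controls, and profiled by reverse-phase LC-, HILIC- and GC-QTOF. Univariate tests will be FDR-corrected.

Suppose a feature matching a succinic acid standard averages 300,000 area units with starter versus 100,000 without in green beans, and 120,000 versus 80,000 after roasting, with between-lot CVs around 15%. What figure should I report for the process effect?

I get a ratio of 3.0 in green beans and 1.5 after roasting, so I want to follow the succinic acid between those measurements. It is made and consumed during fermentation, partly washed away, and exposed to further metabolism while the seed dries. Little happens at −80°C. In the roaster, however, it spends minutes near 200°C, where it can react or escape while more may form from precursors. The roasted pool therefore need not preserve the difference that processing created.

Could a common loss, or the change in dry mass, explain the numbers? Any shared proportional change would cancel in the ratio. Here, starter beans retain 40% of their signal and spontaneous beans 80%, a gap well beyond 15% scatter or plausible differences in roast weight loss.

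The molecule also reaches the detector among different neighbours after roasting, so ion suppression could change. That mostly affects comparisons of green with roasted beans. To explain the shrinking ratio, it would need a twofold bias between processes, which seems unlikely, though labelled succinate would check it.

I would report two figures: succinic acid signal was 3.0-fold as high with starter plus pineapple in green beans (rough 95% interval 2.5 to 3.6), and 1.5-fold as high in roasted beans (roughly 1.2 to 1.8). I would test the process-by-roasting interaction on log areas, keeping each lot's samples paired, and would not average the ratios. For a claim about roasted coffee, the figure is 1.5, attributable to yeast and pineapple together.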